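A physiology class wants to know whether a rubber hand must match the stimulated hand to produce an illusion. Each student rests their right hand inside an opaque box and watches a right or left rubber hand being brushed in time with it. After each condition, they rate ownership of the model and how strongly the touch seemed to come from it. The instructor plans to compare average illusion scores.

Check whether participants could see their real hand before combining the items. When it is visible, people can feel touch on both hands even with a wrong-sided model, so averaging dual-touch and ownership ratings can hide a fall in ownership. Here the hand is inside an opaque box. This is the classic illusion, in which touch is felt mainly on the rubber hand, and that concern does not apply. Average the items as planned, subtract each student's left-model score from their right-model score, and test the differences against zero with a t-test.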